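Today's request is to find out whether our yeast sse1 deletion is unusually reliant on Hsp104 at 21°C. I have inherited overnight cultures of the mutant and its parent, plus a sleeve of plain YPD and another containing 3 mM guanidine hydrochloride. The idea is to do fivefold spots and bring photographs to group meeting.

The parent itself may barely grow on these plates. A dose that is mild at 30°C can block colonies this cold, especially from dilute spots. I will first try 0, 0.5, 1, 2 and 3 mM at 21°C, using my intended dilutions. At a dose the parent tolerates, I will divide each strain's treated growth by its untreated growth and compare the ratios. Even a lower mutant ratio only shows guanidine sensitivity. Before blaming Hsp104, I need its deletion to reproduce the defect in that background on plain medium.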